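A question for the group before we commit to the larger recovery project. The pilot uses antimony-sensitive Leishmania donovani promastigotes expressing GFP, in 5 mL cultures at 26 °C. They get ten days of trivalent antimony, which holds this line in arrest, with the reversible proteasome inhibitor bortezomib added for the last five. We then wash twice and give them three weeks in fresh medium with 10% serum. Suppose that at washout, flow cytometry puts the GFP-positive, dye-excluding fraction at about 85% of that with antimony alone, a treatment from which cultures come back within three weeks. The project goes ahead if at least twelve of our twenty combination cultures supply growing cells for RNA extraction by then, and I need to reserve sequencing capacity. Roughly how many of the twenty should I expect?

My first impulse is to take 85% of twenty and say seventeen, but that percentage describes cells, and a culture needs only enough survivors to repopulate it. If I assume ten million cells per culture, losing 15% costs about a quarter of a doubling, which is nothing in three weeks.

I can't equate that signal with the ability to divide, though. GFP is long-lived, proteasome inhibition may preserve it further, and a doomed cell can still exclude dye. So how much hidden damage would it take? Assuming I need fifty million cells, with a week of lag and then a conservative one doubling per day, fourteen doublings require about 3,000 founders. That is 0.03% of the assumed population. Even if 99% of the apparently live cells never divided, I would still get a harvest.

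How much of that margin have I actually measured? None of it. I supplied the week of lag myself, and I have no count of founders even for antimony alone. If those controls come back from a rare few cells, or only just by day 21, there may be little to spare. The arithmetic tells me what recovery requires, but neither it nor the staining tells me whether these cultures meet the requirement.

Here I have to rely on the limited experimental evidence on such cultures, because no calculation would supply it. A sensitive line that stays arrested under antimony usually fails to return within three weeks once bortezomib has been added, even when it looks almost as viable as the control. Roughly one culture in four or five comes back. Whether the rest lack competent cells or are greatly delayed is unsettled, and the figure should not be carried over to other drugs or lines.

So I expect about four or five of the twenty, and I think the threshold of twelve will probably be missed. I would reserve capacity for about five. Before committing to the larger project, I would score every flask weekly for multiplying, motile cells beside the antimony controls, and plan from the fraction that has really regrown by day 21.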